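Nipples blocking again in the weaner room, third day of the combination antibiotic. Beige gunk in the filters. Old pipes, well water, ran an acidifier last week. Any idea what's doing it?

My best bet is antibiotic coming out of solution, especially if blockages coincide with treatment. Leftover acidifier can precipitate sulfonamides, hard well water reacts with tetracyclines, and trimethoprim or amoxicillin can settle out of strong stock. Next is biofilm or yeast, which acid can loosen from old pipes and sugary drug carriers can feed.

Rub some gunk between gloved fingers. Grit or chalky paste suggests precipitate, while smelly slime suggests growth. Then mix the product at stock strength in three jars, using line water, water straight from the well and distilled water. Check after a few hours and again after as long as a batch normally lasts, since deposits can form slowly.

Sediment only in line water points to acid residue, so flush thoroughly. If both line and well water turn cloudy, use softened water or a conditioner the manufacturer approves. If all three do, halve the stock strength and double the dosing rate, after checking that it stays clear. Clear jars and slimy filters call for a peroxide line cleaner after the course, ideally with the room empty.

Today, clean the filters and nipples, flush the line, and put out extra water, checking flow twice daily. If the pigs have run dry for hours, reintroduce water gradually to avoid salt poisoning. Tell your vet, since they may be underdosed and need injections. If they respond poorly, ask about testing nipple water for each ingredient, because one can drop out while the other arrives on target.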